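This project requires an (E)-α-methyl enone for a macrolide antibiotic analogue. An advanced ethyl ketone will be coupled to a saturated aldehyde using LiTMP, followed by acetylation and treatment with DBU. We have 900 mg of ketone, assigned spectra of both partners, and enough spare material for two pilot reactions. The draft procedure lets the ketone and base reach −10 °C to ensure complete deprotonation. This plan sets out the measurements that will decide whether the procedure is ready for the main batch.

The deciding measurement will be the crude E/Z ratio after elimination, compared between enolization temperatures. Aldol conversion alone is insufficient because DBU does not necessarily turn every adduct into the E alkene. With complex ethyl ketones, enolization above −30 °C can leave about a quarter of the product as Z, even after recooling.

1. For each pilot, add LiTMP (2 equivalents) dropwise to the ketone in THF (about 0.05 M) at −78 °C, and stir for 30 minutes.
2. Hold one pilot at −50 °C and the other at −10 °C for 20 minutes. Log the highest internal temperature, and keep all other conditions identical.
3. Return both to −78 °C, add aldehyde (1.5 equivalents), and quench with aqueous bicarbonate after 2 hours. Chromatograph each, pooling all its adducts.
4. Treat each pool with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
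5. Eliminate with DBU (35 equivalents) in THF overnight at room temperature, and quench with pH 7 buffer.
6. Before purification, integrate the β-vinyl protons and calculate percent Z as 100 × Z area / (E area + Z area). Expect E downfield, near δ 6.6.
7. Purify, record the yield, and confirm E by an NOE between the α-methyl and γ-protons.

We will adopt the −50 °C hold if it gives high E selectivity and an overall yield near the expected 60–65%. Any batch that passes −30 °C during enolization will be scheduled for isomer separation or repeated colder. Additional DBU will not count as a corrective measure.

These temperature limits rest on a narrow range of ketones, and the interval between them is poorly mapped. An altered mixture of aldol diastereomers is a plausible but unproven explanation. The pilots will establish whether our substrate is sensitive.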